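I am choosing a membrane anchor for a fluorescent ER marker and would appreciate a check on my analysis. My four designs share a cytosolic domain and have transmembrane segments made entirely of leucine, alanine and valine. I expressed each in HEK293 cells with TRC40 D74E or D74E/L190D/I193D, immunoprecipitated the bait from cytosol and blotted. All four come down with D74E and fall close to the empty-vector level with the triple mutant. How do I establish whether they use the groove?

The usual comparison will answer this. The aspartate mutant can mislead when an anchor has a central histidine, as certain golgins do, because such proteins may stay bound to the altered groove. Your anchors contain only leucine, alanine and valine, so that concern does not apply, and you have no retained protein to explain.

Quantify unsaturated blots from independent transfections. Subtract the empty-vector background, divide marker signal by recovered bait, and express the triple mutant relative to D74E. Check the inputs to make sure each marker was expressed comparably with both baits. If the loss holds after normalization, report ordinary groove-dependent binding for all four designs. You do not need an additional groove mutant for that conclusion.

Imaging offers a simple confirmation. A trapped marker should become diffuse with D74E and regain at least some ER localization with the triple mutant. Keep your claim to binding, because showing that a marker needs this pathway would take a separate depletion of TRC40 and WRB.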